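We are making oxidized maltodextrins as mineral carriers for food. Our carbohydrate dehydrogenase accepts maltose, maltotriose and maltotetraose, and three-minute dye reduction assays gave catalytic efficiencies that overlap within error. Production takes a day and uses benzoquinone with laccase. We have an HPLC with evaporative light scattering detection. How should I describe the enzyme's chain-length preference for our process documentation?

Constants like yours come from offering one sugar at a time and watching an acceptor change color briefly. They are apparent values, tied to that acceptor and its concentration. In production, the sugars compete for hours while acids accumulate, and longer chains may be favored more than the constants imply. Support for this is limited to one enzyme acting on other sugars, so check it directly.

Prepare triplicate reactions containing 5 mM of each sugar under production conditions, alongside single-sugar controls. Start near 1 mU of dehydrogenase per micromole of sugar, which means tripling it, and the laccase, in the mixture. Withdraw samples at 1, 3, 7 and 24 hours, shifting the times if you miss partial conversion.

Separate the six compounds on a hydrophilic interaction column and fit a quadratic calibration to each. Verify that every sugar and its acid sum to a constant, to exclude hydrolysis by contaminating amylase. Then document ln(1 − fA)/ln(1 − fB), where f is each sugar's fractional conversion in the mixture. A value reliably above one means A is preferred.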